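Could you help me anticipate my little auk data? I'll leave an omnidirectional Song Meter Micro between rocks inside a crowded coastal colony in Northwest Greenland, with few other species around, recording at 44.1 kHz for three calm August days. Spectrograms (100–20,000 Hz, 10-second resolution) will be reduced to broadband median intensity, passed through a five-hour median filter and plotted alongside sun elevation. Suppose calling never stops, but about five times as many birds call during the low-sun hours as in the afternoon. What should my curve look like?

I start with how the sounds add. Independent callers contribute acoustic power, so five times as many birds, at similar distances and loudness, give about five times the intensity. That is about 7 dB, or 2.2 times the pressure amplitude. Because calling never stops, the median should follow the chorus instead of dropping into silent gaps.

Could wind or surf produce a daily rhythm of their own? To erase this contrast, the afternoon background would have to rise by about four times the power of the afternoon chorus. With the recorder sheltered between rocks inside a crowded colony in calm weather, I find that unlikely. A steady background a tenth as strong as the afternoon chorus would only trim the contrast to about 6.7 dB, and brief ice or rock noises would disappear in the filter.

I also wonder whether the processing could flatten the cycle. A five-hour median preserves a broad daily rise and fall, although it clips the extremes and removes bursts shorter than about two and a half hours. If the broadband median is taken across frequency bins, those containing mostly recorder noise could reduce the swing. Nearby overlapping calls and their harmonics cover a wide band, though, so I would expect the rhythm to survive.

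I therefore expect three broad cycles about 24 hours apart, running roughly opposite to sun elevation. Intensity should be highest in the low-sun hours around local solar midnight and lowest in the afternoon, with troughs that remain above silence and fall somewhat after the sun's noon maximum. The peak-to-trough difference should be roughly 7 dB, perhaps somewhat less, or up to about fivefold on a linear intensity axis.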